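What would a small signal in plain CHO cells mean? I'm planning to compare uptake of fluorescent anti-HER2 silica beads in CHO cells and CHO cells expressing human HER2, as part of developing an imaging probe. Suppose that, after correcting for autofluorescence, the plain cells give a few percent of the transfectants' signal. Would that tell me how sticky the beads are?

That number alone cannot distinguish stickiness from recognition of a hamster protein. In hamster J cells, an EGFR-targeted herpes simplex virus replicates at a low level without the human receptor, and cetuximab reduces its yield to background. Hamster EGFR is the likely route there. Your beads and CHO cells may behave differently, so test the combination.

Split each line three ways: beads alone, beads plus an excess of the same anti-HER2 antibody in soluble form, and beads plus that amount of isotype antibody. Preincubate with the antibodies and leave them in during uptake. Using the same clone matters, since another could block human HER2 and miss the hamster version. Also stain the plain cells for the receptor.

If both antibodies reduce uptake in plain CHO cells, suspect a nonspecific effect of adding antibody. If only anti-HER2 does, report that portion as specific, probably through hamster HER2. If the plain cells are unaffected while anti-HER2 clearly blocks the transfectants, go ahead and use their signal as your nonspecific background.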